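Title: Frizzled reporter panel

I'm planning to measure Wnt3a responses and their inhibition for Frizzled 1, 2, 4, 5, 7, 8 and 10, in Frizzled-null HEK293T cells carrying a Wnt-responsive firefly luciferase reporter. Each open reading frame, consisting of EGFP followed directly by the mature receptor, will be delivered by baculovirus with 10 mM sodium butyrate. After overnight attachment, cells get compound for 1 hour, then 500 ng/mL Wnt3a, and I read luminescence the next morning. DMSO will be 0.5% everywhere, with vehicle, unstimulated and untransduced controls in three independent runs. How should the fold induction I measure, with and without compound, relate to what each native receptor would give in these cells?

My first thought was that EGFP might obstruct Wnt binding, but Frizzleds generally tolerate bulky N-terminal tags once they reach the surface, so that should be a modest effect.

Getting there is the difficulty. Simply putting EGFP in front works for cytosolic proteins and some receptors whose first transmembrane helix directs insertion. Frizzleds rely on a cleavable signal peptide to carry their Wnt-binding cysteine-rich domain into the ER, where its disulfides form. The mature sequence lacks that peptide, and EGFP supplies none. As described, EGFP and the binding domain would be made in the cytosol before any helix emerges, leaving little correctly oriented surface receptor, even in green cells.

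Butyrate can also shift reporter output, but your unstimulated controls largely cover that if they receive it too.

I'd therefore expect fold induction near 1, like untransduced cells, with or without compound. That would greatly understate the native Wnt3a-responsive receptors and leave no window for measuring inhibition. Check the sequences for an upstream leader. If there is none, rebuild as signal peptide, EGFP, then mature receptor, confirm surface expression by anti-GFP staining of unpermeabilised cells, and compare induction with an untagged full-length receptor before testing compounds.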